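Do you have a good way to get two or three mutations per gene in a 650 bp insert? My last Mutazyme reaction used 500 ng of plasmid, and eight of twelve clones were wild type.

I'd stay with Mutazyme and use much less template, since mutation frequency depends on how many times the insert is duplicated. The manual's amounts refer to the target alone, so 500 ng of a 4 kb plasmid is about 80 ng of insert. Two or three mutations per gene is 3 to 4.5 per kb, and your clones suggest you're getting under one per kb.

Try 1, 10 and 50 ng of total plasmid in parallel 50 µL reactions, with 30 cycles and a one-minute extension. Some of your wild-type clones may also be parental plasmid, so digest the product with DpnI and gel purify it. Include a vector-only ligation to check for background, especially if the backbone was cut from the wild-type construct.

Sequence 10 to 20 unselected clones per condition and scale up the closest match. Even at the right average, expect roughly 5 to 15% with no mutations, sometimes more. If you want two or three amino acid changes, aim for three or four nucleotide changes.

If the rate stays low, use about 1 ng of purified product for a second round. Taq with 7 mM MgCl2, unbalanced dNTPs and 0.1 to 0.3 mM MnCl2 is a cheap fallback, though it favors mutations at A and T.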